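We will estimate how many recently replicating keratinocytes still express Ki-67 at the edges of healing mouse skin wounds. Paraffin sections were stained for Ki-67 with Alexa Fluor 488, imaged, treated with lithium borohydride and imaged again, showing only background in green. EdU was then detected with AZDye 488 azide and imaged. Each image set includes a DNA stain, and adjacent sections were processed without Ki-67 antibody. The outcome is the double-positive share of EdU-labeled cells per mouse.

Standard nuclear co-expression scoring is appropriate. Sharing the green channel causes false double positives when a marker is imaged after the click, because AZDye 488 on EdU survives borohydride. In these sections, Ki-67 was recorded before any azide dye was present. Its own fluorescence was gone before EdU detection, and prior borohydride exposure does not noticeably hinder the click. Each green image can therefore be read as its intended stain.

The analysis will proceed as follows:

1. We will register the rounds on DNA and segment epidermal nuclei within a fixed distance of the wound edge.
2. We will exclude folds and nuclei that cannot be matched between rounds.
3. We will set the Ki-67 threshold using the sections without antibody, and apply one EdU threshold throughout.
4. For each mouse, we will divide double-positive nuclei by all EdU-positive nuclei.
5. We will report the mean and its confidence interval, with the mouse as the unit of replication.

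The existing images will be used without restaining or carryover correction.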